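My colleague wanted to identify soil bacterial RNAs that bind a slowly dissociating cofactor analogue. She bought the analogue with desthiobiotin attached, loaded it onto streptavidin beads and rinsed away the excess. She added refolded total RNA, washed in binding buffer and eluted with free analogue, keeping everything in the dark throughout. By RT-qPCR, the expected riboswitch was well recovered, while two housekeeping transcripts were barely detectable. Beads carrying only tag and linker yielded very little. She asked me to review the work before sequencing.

A preinstalled tag causes trouble in photoaffinity experiments, where weak contacts between RNA and the tag or linker can become covalent during irradiation. Those RNAs then survive washing and may conceal the target. In that setting, one crosslinks with a small alkyne probe and clicks the tag on later.

Her samples were never irradiated, and her capture relies on reversible binding. Nothing makes a fleeting contact permanent, and the desthiobiotin is already seated in streptavidin when the RNA arrives. Redesigning the probe would add work without addressing any problem here. She should keep her reagent and proceed as usual.

1. Load one batch of beads with the tagged analogue and another with the same amount of tag and linker alone. Rinse off unbound material. The second batch accounts for ordinary sticking to the support.
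2. Refold three independent RNA preparations in the binding buffer used for the pilot. Reserve a known fraction f of each as input, and divide the remainder equally between the two kinds of beads.
3. Incubate and wash under the pilot conditions, keeping times identical across tubes. Avoid denaturing washes, because the RNA must stay folded to remain bound.
4. Elute with free analogue and column-purify the RNA.
5. Recheck the riboswitch and both housekeeping transcripts by RT-qPCR. Recovery as a percentage of input is 100 × f × 2^(Ct_input − Ct_pulldown). The riboswitch should again stand well above the others.
6. Prepare libraries in the same way for all samples, with rRNA depletion if messenger coverage is needed. Test for enrichment over the control beads, correcting for multiple comparisons.
7. Confirm candidates by adding free analogue before capture. Their recovery should fall while that of unrelated RNA stays unchanged.

As with any native pulldown, partners that dissociate quickly may be lost during washing. With that ordinary limit noted, the experiment is ready for sequencing.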